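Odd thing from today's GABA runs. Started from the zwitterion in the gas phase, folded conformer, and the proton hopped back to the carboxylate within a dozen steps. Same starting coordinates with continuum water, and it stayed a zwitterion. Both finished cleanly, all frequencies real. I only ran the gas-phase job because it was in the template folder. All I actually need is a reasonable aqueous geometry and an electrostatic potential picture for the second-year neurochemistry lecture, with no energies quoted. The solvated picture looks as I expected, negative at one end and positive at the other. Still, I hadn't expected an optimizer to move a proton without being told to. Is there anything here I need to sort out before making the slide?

No, there's nothing to sort out, so use the solvated geometry and its potential map.

GABA is a zwitterion in water because the solvent stabilizes the separated charges, while the neutral form is favored in the gas phase. An optimizer simply moves all the nuclei downhill, regardless of the bonds you drew. Your folded conformer put the proton within reach of the carboxylate, with no barrier in the way.

Label the slide as one representative conformer in continuum water, since GABA is flexible in solution, and add a color key so the students know which end is negative.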